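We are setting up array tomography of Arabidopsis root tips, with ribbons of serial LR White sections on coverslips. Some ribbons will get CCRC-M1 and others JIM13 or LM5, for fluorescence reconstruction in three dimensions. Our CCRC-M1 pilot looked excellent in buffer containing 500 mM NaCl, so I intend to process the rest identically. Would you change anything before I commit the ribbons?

Yes, give the JIM13 and LM5 coverslips their own buffer: 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. Use it for each wash and to dilute the anti-rat secondary, keeping 500 mM for CCRC-M1. High salt can make these rat antibodies bind unevenly, leaving false gaps in a reconstruction, and your mouse antibody pilot could not reveal that. Support for this is anecdotal, so first compare both concentrations on spare adjacent sections at equal exposure, with positive and no-primary controls. Then use one buffer per antibody across the entire series.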